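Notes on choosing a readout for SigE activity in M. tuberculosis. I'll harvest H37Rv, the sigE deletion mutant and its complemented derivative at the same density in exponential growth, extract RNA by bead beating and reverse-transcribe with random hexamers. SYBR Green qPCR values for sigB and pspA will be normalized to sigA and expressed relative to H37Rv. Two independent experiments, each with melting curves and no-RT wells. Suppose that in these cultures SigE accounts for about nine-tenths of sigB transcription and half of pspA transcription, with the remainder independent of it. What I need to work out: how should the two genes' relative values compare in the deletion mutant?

Deleting sigE removes the SigE-dependent share of each gene's transcription and leaves the independent share. With H37Rv set to 1, sigB retains 1 − 0.9 = 0.1 and pspA retains 1 − 0.5 = 0.5. Steady-state RNA should follow these proportions provided each transcript's stability is similar between strains, and nothing here suggests otherwise.

One concern is that strain construction, RNA recovery or normalization could shift transcripts regardless of SigE control. Differences in lysis and RNA input are largely removed by normalizing to sigA, a reasonable reference in exponential cultures harvested at matched density. If sigA itself changed, both relative values would move by the same factor, leaving their ratio intact. Erasing the predicted difference would require a roughly fivefold effect on one gene relative to the other, far beyond ordinary qPCR error. A secondary mutation could be gene-specific, but it is unlikely to be that large, and the complemented strain tests for it.

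Background signal also deserves consideration, because genomic DNA or primer dimers would inflate the lowest value most and make the sigB decrease look smaller. However, raising sigB from 0.1 to 0.5 would take background equal to about 40% of its wild-type signal. That would be obvious in the no-RT wells or melting curves, and a tenfold reduction should leave sigB comfortably measurable.

The deletion mutant should therefore give about 0.1 for sigB and 0.5 for pspA, so the relative sigB value should be about one-fifth that of pspA. At near-perfect amplification efficiency, these correspond to normalized delays of about 3.3 cycles and 1 cycle, respectively. Both should return towards 1 on complementation. Under these conditions, sigB is the more sensitive readout of SigE activity.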